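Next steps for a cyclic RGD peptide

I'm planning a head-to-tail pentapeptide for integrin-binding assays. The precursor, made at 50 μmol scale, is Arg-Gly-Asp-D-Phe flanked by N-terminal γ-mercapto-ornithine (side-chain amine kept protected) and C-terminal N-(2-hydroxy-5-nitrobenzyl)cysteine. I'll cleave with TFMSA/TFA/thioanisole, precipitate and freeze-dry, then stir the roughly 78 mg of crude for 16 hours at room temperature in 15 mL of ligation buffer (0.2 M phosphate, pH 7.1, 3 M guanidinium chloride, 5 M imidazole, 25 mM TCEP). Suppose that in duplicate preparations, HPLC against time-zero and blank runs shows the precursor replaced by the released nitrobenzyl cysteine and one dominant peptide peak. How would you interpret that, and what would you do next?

The peptide first passes through strong acid, where Asp can form an aspartimide. This matters because the resulting water loss can mimic cyclization by mass, but a short, cold cleavage should leave it a minor product at Asp-D-Phe. Precipitation then carries salts and scavenger along with the peptide, so 78 mg is not a yield. At most 50 μmol enters the buffer, giving about 3.3 mM, and residual acid is far below the buffering capacity.

In solution, the nitrobenzyl cysteine amide rearranges to a thioester. The γ-thiol of the ornithine captures it, directly or through an acyl imidazole, and an S-to-N shift forms the backbone amide. Side-chain protection prevents the competing lactam. Water could intercept the activated peptide and release exactly the same nitrobenzyl cysteine, so that peak establishes only consumption. However, hydrolysis would have to outrun a tethered thiol at pH 7.1, which is unlikely.

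The thioester could also meet a second peptide and end as a cyclic dimer. This is a real risk with short peptides at millimolar concentration, but it would dominate only if the effective concentration of the chain's own end were below a few millimolar. Glycine and D-Phe favor the necessary turns, and initial closure through the side-chain thiol makes a larger, less strained ring. Some dimer is plausible, but it is less likely to be the main peak.

The dominant product is therefore most likely the intended head-to-tail cyclic monomer, still bearing its thiol and side-chain protection. The next step is LC-MS, expecting the precursor mass minus about 272 Da. Hydrolysis gives a product 18 Da heavier, while a doubly charged dimer is distinguished by half-unit isotope spacing. The confirmed product should be purified by preparative HPLC, then desulfurized, capped or conjugated to prevent disulfide formation, deprotected as required, and repurified and quantified for the binding assays.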